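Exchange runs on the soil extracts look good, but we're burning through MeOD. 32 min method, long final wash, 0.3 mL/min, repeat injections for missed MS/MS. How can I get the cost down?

The biggest saving is to replace MeOD with ordinary LC-MS acetonitrile and keep D2O as A. Acetonitrile has no readily exchangeable hydrogens, so it needn't be deuterated. Retention and selectivity will change, so run one extract in water/acetonitrile as your new reference, and hold about 5% D2O at the top of the gradient to keep late peaks labelled.

If you need to keep the methanol separation, check that you're buying CH3OD, which gives the same exchange as CD3OD and is usually much cheaper. Then tackle the wash, since ten minutes at full B takes 3 mL of the 9.6 mL you pump per run. Once your last peak of interest is out, wash with acetonitrile from a spare line, then re-equilibrate for about ten column volumes. With only two lines, cut the wash to about three minutes and clean thoroughly with ordinary solvents after the batch, checking a blank for carryover.

To avoid repeats, choose your targets in ordinary solvents and build an inclusion list covering each plausible deuterium count, at 1.0063 Da per exchange. Remember that the ions are usually [M+D]+ and [M-D]-. Allow about a minute either side for retention shifts during the gradient, exclude background ions, and check that isotope exclusion isn't rejecting labelled precursors. For targets in the methanol wash, open the window from two minutes before the gradient ends to past their usual time, because long-tailed surfactants can elute much earlier in D2O/MeOD. Not all late peaks move, so check your existing full scans before trimming the wash. Any remaining repeats can go straight to the wash after the last target.

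For a long campaign, moving from a 2.1 mm to a 1 mm column at about 0.07 mL/min saves roughly three quarters of both solvents, provided your LC has low dead volume and you scale down the injection. If you only need exchange counts for a few compounds, collect them in ordinary solvents, dry them and infuse in a few hundred microlitres of D2O/MeOD.

Priming and idling can use as much as the runs, so batch the samples, use a small, narrow reservoir on a short line, and have the pump stop when the sequence ends.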